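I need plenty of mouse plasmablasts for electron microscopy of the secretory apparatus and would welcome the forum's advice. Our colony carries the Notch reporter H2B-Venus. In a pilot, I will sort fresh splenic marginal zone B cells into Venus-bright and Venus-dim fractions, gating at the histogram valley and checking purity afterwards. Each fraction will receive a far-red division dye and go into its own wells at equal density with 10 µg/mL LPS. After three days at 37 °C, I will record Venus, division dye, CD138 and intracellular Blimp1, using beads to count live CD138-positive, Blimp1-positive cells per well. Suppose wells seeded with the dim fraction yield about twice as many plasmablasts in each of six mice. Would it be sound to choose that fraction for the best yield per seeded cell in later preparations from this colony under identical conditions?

A twofold advantage is worth having, provided it reflects the number of cells you could actually harvest. A percentage might mislead you if one fraction simply died more, but you are seeding equal numbers and using beads to count live cells per well. Requiring both CD138 and Blimp1 also makes it unlikely that you are counting cells that have merely become activated.

The reporter is harder to interpret. H2B-Venus is long-lived and is diluted by division, so dim cells need not have low Notch activity now, and bright cells may fade in culture. However, you sort before stimulation and keep the fractions in separate wells, so later changes in fluorescence cannot confuse which fraction produced the plasmablasts. The dim cells might divide more, survive better or include a somewhat different B cell subset. Those possibilities would matter if you were claiming that Notch restrains differentiation, but each still leaves you with more plasmablasts per cell seeded.

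Will the advantage recur? Each mouse supplies both fractions, so variation between animals is controlled, and a similar doubling in all six is hard to put down to chance or one lucky sort. The histogram valley gives you a gate you can find again, and you are checking purity. Any modest mixing of the fractions would tend to shrink the difference. Both receive the same dye, and later preparations will use the same colony, stimulus and harvest time, so the pilot directly tests the procedure you intend to repeat. If dim cells are scarce, they could give fewer plasmablasts per spleen, but that would not alter the yield per seeded cell you asked about, and your sort counts will already tell you how many to expect.

So yes, with that result I would choose the dim fraction and go ahead without adding anything to the pilot. I would be quite confident that it will remain the better of the two under these conditions, although the margin will probably wander around twofold from one preparation to the next.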